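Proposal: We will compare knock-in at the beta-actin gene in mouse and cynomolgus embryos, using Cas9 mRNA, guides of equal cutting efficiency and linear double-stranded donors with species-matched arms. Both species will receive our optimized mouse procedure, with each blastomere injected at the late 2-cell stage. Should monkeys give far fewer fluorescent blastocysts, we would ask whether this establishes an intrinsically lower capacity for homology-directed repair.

Review: Unequal guide activity is the customary objection, and the matched cutting efficiencies dispose of it. I am more concerned that two systems will be compared under a condition selected to favour one of them. Identical handling then measures the first at its best and the second at an arbitrary point, so a difference in timing can pass for a difference in ability.

Late 2-cell injection roughly doubles mouse knock-in relative to zygote injection, whereas it considerably lowers cynomolgus knock-in. The design should thus exaggerate any monkey deficit, and could create one. The proposed result would support only a statement about that stage.

Cynomolgus embryos respond best as zygotes. The applicants should not try to match genome activation by postponing injection to four cells, where rates are lowest of all. Why the species differ remains unknown, and support for the monkey ranking is limited, which is a further reason to measure it here.

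I recommend concurrent zygote and 2-cell groups in both species, with zygotes as the monkey reference. These should receive 1–3 pl once two pronuclei can be seen, with inspection starting about six hours after sperm injection. To learn how much more they can achieve when competing end joining is reduced, knock down POLQ transiently with 100 ng/µl CasRx mRNA and three or four guides at 50 ng/µl each. Compare with control guides within each collection, over no fewer than three rounds.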